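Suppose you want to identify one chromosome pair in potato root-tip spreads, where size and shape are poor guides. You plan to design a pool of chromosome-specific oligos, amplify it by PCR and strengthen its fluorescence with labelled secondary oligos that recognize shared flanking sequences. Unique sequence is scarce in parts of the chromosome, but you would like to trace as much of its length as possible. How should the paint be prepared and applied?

The signal in such an image comes from dye on the probe and on secondaries bound to its flanks. A PCR product has two strands, so two flanks supply four distinct binding sequences, which remain accessible after hybridization. The obvious order of one secondary per flank serves only two of them.

On cucumber mitotic chromosomes, using all four secondaries gives brighter paint and more detail in sparse regions than using two. The result is comparable to single-stranded probes with two secondaries. Complementary secondaries do anneal in solution, but too little to cancel the gain. Some of that gain may come from the larger amount of labelled oligo or from better binding by the added pair. For potato, take the cucumber recipe as a starting point.

1. Give each 42-nt genomic oligo two different 35-nt non-genomic flanks and outer 20-nt primer sites.
2. Amplify with unlabelled outer primers, reamplify with TAMRA- or FAM-labelled 20-nt flank primers, and column-purify. Leave the product double-stranded.
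3. Order both flanks as 33-mers, dropping the 2 nt nearest the genomic segment, together with both reverse complements. Have all four labelled at both ends, and premix them as a 10 μM working solution. A second colour needs different flanks and four more secondaries.
4. Mix 10 μL deionized formamide, 2 μL 2× SSC (rather than the conventional 20× stock), 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate.
5. Denature everything together, apply to prepared slides, hybridize overnight at 37 °C and wash as usual. Stretches without probe oligos will stay dark.

Because the species differs, image one sparse probe at identical exposure with two secondaries, two at double dose and four. Include a secondaries-only slide, and reduce the dose or wash more stringently if it stains. Two suffice if they match four, but the working expectation is that four will give the best signal over background. On that result, paint the remaining potato slides with all four.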